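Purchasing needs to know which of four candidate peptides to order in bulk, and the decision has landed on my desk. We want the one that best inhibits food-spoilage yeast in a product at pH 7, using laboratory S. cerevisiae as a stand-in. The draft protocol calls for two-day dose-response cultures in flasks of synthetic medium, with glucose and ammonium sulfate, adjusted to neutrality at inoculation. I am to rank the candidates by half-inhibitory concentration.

Ammonium is the nitrogen source, so whichever flasks grow will acidify, and my ranking could reflect potency in acid. Stronger buffering would add its own inhibition, since roughly 35 mM citrate-phosphate delays growth at neutrality. Pure urea can also slow cells, while raising pH.

I'll use 2.5 g/L ammonium sulfate plus 2.5 g/L urea, whose drifts largely cancel without sacrificing growth. That lets me get by with 16.5 mM Na₂HPO₄ and 1.8 mM citric acid, adjusted and filtered. Before ranking anything, I'll verify normal untreated growth and check that pH stays within about half a unit.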